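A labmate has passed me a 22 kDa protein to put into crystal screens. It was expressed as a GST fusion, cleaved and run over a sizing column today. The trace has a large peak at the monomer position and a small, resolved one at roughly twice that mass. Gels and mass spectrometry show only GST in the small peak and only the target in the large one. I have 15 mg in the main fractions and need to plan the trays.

The natural first move is to pool the main peak, concentrate it and screen it. Is there any reason to do more here?

There would be if both peaks were my protein, slowly exchanging between monomer and dimer. Then the minor form might build up in the cold and deserve its own screens straight after separation. But the earlier peak contains only GST. Free GST forms a dimer of about 52 kDa, which accounts for its position. My target appears in just one state, so I have no second form to accumulate and no reason to hold protein back.

I'll go ahead with the main peak, leaving out the leading fractions nearest the tag. I'll concentrate it to around 10 mg/mL if it stays soluble, spin out any precipitate, and measure the concentration again. Then I'll set our standard sparse matrix screens and flash-freeze the surplus in small aliquots for optimization. The GST fractions can be discarded. I'll record the buffer, concentration and temperature, and inspect the drops on the normal schedule.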